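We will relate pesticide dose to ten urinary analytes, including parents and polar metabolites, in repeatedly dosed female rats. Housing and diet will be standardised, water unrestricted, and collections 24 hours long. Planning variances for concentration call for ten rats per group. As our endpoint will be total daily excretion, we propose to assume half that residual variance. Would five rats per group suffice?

The saving in animals is credited to a correction whose benefit hasn't been measured. No correction can remove more variance than its target causes, and careful standardisation tends to shrink that share while leaving the correction's own error intact.

To halve the variance, dilution would have to explain at least half of it. With your husbandry and full-day samples it probably explains much less, and imperfect collection adds scatter through the volume term. Five rats would leave you underpowered, liable to miss real differences between doses.

Budget for no gain. Conversion to amount can weaken the dose fit across most of such a panel. From the little evidence available, even a favourable polar metabolite sheds under a fifth of its unexplained variance, and others get worse. Retain ten per group, with concentration as the endpoint. If you can obtain pilot data, regress log concentration on log volume after removing dose-group means. Consider amount only for analytes with slopes below −0.5, and revise the numbers only if a bootstrap within groups confirms a useful gain for the analytes that set your sample size.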